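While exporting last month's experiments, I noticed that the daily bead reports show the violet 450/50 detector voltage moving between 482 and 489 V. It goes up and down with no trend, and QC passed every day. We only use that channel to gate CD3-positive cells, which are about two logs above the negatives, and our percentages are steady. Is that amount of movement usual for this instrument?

Yes, that's normal. A range of 482 to 489 V is less than 1% either side of the midpoint, and with no trend and QC passing every day, there's nothing to fix. The QC software adjusts the voltage to keep the beads on target, so small changes in temperature, laser output and fluidics show up as a few volts either way.

With CD3-positive cells two logs above the negatives, movement that small won't affect your gate, as your steady percentages confirm. You can export and use last month's data without correction.

I'd only mention it to whoever looks after the instrument if the voltage starts climbing steadily, jumps by tens of volts without a service visit or bead lot change, or comes with rising bead CVs.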